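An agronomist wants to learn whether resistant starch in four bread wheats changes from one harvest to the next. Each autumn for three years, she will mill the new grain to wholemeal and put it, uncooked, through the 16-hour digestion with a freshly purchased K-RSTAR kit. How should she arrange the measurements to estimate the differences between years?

Each reading counts the starch left after digestion, so it depends on the enzyme as well as the sample. Write it as

reading = sample value × L + error,

where L describes how a particular pancreatic α-amylase lot acts on that particular material. Between lots of equal labelled activity, L can double for wheat wholemeal yet stay essentially constant for kit controls and purified high-amylose bread wheat starch.

A ratio between harvests therefore contains the ratio of their L values. Dividing by the control cannot cancel this, because the control has its own L.

Holding the lot fixed removes the lot difference, though it does not establish absolute accuracy. To isolate a lot effect, hold the flour fixed instead: run each kind of well-mixed wholemeal and one kit control in triplicate with both lots, all else equal. Pooling requires agreement for every flour compared.

She should therefore reserve one recorded lot, run a reference wholemeal each time and freeze grain from every harvest. If a replacement lot disagrees, she should reassay all the harvests together with it.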